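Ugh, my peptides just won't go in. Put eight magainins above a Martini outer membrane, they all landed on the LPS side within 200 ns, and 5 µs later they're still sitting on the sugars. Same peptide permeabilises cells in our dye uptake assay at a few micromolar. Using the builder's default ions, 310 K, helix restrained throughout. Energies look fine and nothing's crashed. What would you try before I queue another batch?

Your run is probably fine. Divalent ions lock LPS together, Martini resists pore formation, and dye uptake takes seconds to minutes, so I wouldn't queue more of the same.

Check the ions, since builders usually neutralise LPS with calcium. Replace half, then all, with twice as many sodiums, and run three 2 µs repeats of each, plus peptide-free controls. Deeper insertion would implicate the calcium bridges. If they still won't enter, check for reduced phosphate fluctuations and sharp spots in time-averaged water density. Local calcium depletion can freeze Martini 2 LPS headgroups, and a sodium swap might too.

Alongside that, start some peptides at the lipid A phosphates. If they stay, slow entry is the likely problem, and umbrella sampling can estimate the barrier. Keep the helix restrained, as Martini can't fold it.

Also check your dye. NPN reports outer membrane disruption, which needn't involve pores, while propidium or SYTOX also requires inner membrane damage, better modelled with PE/PG.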